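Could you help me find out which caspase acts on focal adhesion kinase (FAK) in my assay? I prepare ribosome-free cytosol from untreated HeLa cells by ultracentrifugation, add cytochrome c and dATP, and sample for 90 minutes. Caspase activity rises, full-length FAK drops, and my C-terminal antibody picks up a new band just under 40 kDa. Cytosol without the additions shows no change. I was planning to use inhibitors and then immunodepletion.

Your plan is sound, and you can treat the new band as a cleavage product. This pattern is ambiguous in intact cells under genotoxic stress, which can make the similarly sized C-terminal protein FRNK from an internal promoter while independently losing FAK. Your band appears in cytosol that has no ribosomes, so it must derive from protein that was already present.

Start by preincubating the extract with QVD-OPh or vehicle before adding cytochrome c and dATP. Confirm the block with your activity assay. If the cut depends on caspases, FAK should be preserved and the lower band should fail to form.

Next, immunodeplete caspase-3, caspase-6 and caspase-7 from separate aliquots, with a control IgG depletion alongside. Verify each depletion by blotting, activate the extracts and repeat your time course. Wherever cleavage is reduced, add back the corresponding recombinant procaspase and look for rescue.

Because caspase-3 also activates other caspases, a requirement for it need not mean that it makes the cut. Finish by incubating your candidate enzyme with purified FAK and comparing product sizes.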